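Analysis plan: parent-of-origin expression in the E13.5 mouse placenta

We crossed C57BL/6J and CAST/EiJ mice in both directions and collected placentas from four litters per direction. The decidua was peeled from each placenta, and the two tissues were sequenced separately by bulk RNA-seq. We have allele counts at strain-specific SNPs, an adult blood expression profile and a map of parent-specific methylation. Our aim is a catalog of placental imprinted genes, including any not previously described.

No novel maternal gene will enter the catalog on bulk data alone. The mother's cells that border invading trophoblast stay attached during peeling, yet make up little of the decidual reference. Their specialized transcripts therefore escape correction even when the genome-wide ratio returns to 50:50. Such genes can be strongly maternal in both crosses, with no decidual or blood enrichment, whatever trophoblast does with its alleles.

1. We will score each autosomal gene as the CAST read share with a CAST mother minus the CAST share with a CAST father.
2. We will compute r as expression in genotype-matched decidua divided by placental expression. The slope of score against r among genes expected to be biallelic estimates contamination, c. We will subtract c × r from every score.
3. We will retain significant, replicated scores of at least 0.4 in absolute value, dropping genes with r above 3 and novel candidates enriched in blood. Novel maternal candidates must also reach 0.7 under our highest estimate of c.
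4. We will compare survivors with validated imprinted genes. An overwhelmingly maternal set that seldom lies near parent-specific methylation will suggest residual contamination, allowing that some imprints do not depend on methylation.
5. We will localize each candidate by RNA in situ hybridization on sections with the decidua intact. Signal in maternal cells at the invasion front will make its bulk ratio uninterpretable, even if trophoblast also stains.
6. We will decide each case by measuring allelic expression in trophoblast cultured from both crosses and verified to be of fetal genotype.

Steps 5 and 6 take priority over further bulk replicates, which would reproduce the same error. Pending genes will be withheld from imprinting analyses and reported as maternally biased in tissue, through either maternal interface cells or imprinting, with trophoblast allele use unresolved. Paternal bias cannot arise from maternal carryover, and maternal X-linked expression is expected in mouse trophoblast.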